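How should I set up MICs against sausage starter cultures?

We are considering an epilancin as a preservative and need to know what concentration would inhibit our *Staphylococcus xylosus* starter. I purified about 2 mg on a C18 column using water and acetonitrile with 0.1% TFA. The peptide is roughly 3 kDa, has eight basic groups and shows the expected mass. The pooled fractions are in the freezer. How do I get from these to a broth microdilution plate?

Best answer: The usual route is to freeze-dry the pool and add water, but that can make an epilancin look much weaker than it is. Drying removes free TFA, while trifluoroacetate stays paired with the basic residues, even if you dry repeatedly from water. It can raise the peptide's MIC at levels too low to affect bacteria directly, so you could overestimate what your starter tolerates. Correcting for its weight does not solve this.

Convert the peptide to its chloride salt first, allowing four to five days.

1. Add enough water for the pool to freeze well, and lyophilize it. Save a little solid for comparison.
2. Dissolve the rest in 2 mM HCl, which turns trifluoroacetate into volatile TFA. One equivalent, in mL, is µmol of peptide × basic groups ÷ 2, so 6 mL gives your 2 mg about two equivalents. Much stronger acid can damage dehydroamino acids.
3. Freeze in liquid nitrogen and lyophilize overnight to dryness.
4. Repeat with fresh acid until you have completed **at least three rounds**. This is the part that matters most.
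5. Only then dissolve the solid in sterile water. Measure the concentration at this point, since the salt mass has changed and you will have lost some peptide.
6. Confirm the intact mass. Showing that trifluoroacetate is gone takes a separate test, either fluorine NMR or ion chromatography.
7. Prepare twofold dilutions. Final concentrations from 20 to 0.01 µM suit sensitive strains.

The evidence comes from epilancin 15X, and neither the exact size of the effect nor its mechanism is established. Exchange is a sensible default for close relatives, and you can check yours by testing the saved solid beside the chloride salt at matched molar concentrations, with replicates. A single twofold difference is ordinary assay variation. Treat all future batches identically.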